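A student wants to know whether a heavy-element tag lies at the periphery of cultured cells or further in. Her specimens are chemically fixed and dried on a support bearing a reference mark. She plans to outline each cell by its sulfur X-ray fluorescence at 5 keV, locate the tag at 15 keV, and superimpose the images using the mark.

**Which part of her plan should change, and why?**

She should map the tag in all her cells before any receives 5 keV exposure. Fixed, dried cells can shrink during the low-energy scan, so a peripheral tag measured afterwards may fall within the earlier outline. Dose is a plausible cause, being roughly tenfold higher at 5 keV than at 15 keV for equal fluence. Sulfur should come last, with just enough dwell to define the edge.

**Why would the reference mark not rescue her original sequence?**

The mark belongs to the support. It reveals how far the support has drifted, but a cell can change shape while the mark stays put.

**How can she tell whether her overlay is trustworthy?**

Findings vary between laboratories, so she should photograph her own cells before and after scanning and compare their dimensions. She should also compare the sulfur edge with a native signal, such as zinc, from the first scan. If they disagree by more than about one beam width, she should reduce the dose or use the zinc map or initial photograph as her outline.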